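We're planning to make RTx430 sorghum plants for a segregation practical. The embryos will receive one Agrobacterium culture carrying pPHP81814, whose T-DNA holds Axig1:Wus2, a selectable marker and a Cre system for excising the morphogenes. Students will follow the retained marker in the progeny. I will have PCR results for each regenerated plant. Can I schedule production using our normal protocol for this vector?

You can. The concern with this vector, which rests on limited evidence, arises when it serves as a helper and a separate culture supplies the trait. Here the marker and morphogenes enter the same cell on one T-DNA, and pPHP81814 works for that purpose. A helper comparison would tell you nothing you need.

Infect, excise and select as usual. Confirm by PCR that the marker remains and the morphogenes are gone, and establish independence before counting plants from one embryo as separate events. Schedule production from your usual single-vector rate.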